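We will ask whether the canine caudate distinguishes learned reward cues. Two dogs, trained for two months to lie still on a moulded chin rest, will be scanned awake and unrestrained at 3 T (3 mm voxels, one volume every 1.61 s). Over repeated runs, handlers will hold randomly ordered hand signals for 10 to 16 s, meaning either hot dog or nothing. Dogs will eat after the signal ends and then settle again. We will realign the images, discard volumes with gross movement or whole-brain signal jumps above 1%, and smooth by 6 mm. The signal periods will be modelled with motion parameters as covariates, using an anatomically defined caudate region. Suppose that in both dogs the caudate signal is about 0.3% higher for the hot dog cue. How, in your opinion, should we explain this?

Let's imagine we announce a reward response and turn out to be wrong, even though the motion traces looked clean. Where could a false 0.3% have entered?

We would first suspect that an expectant dog moves more. The caudate borders the lateral ventricle, and with a rough 10% intensity difference across a 3 mm voxel, an uncorrected shift of 0.1 mm could produce our effect at that edge. But realignment, censoring and the motion covariates all address this. Leftover displacement also tends to brighten one edge and darken another, which partly cancels with smoothing and regional averaging. To fool us, it would need to follow the cue and leave the same positive bias in both dogs. That is possible, but not the likeliest reading.

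What can those controls not see? A dog can lick, swallow or change its breathing while its skull stays still, altering the magnetic field or blood carbon dioxide by too little to trip our 1% cutoff. This is our most credible route to error. However, field changes should be strongest near the jaw and air spaces, while carbon dioxide effects should spread across grey matter. Neither particularly favours the caudate, so the maps and a comparison region should expose them.

Could we be measuring the meal itself? Food arrives after the signal ends, and its blood response comes several seconds later still. With 10 to 16 seconds of cue beforehand and the chewing volumes discarded, little of that should enter our estimate.

So we should explain the result as the caudate distinguishing the learned cues, most likely through anticipation of reward. A change of 0.3% is a reasonable size for a striatal response, and we would expect it to be centred on the caudate and to build over a few seconds after cue onset. The conclusion applies to these two dogs and does not separate reward value from the motivation that accompanies it.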